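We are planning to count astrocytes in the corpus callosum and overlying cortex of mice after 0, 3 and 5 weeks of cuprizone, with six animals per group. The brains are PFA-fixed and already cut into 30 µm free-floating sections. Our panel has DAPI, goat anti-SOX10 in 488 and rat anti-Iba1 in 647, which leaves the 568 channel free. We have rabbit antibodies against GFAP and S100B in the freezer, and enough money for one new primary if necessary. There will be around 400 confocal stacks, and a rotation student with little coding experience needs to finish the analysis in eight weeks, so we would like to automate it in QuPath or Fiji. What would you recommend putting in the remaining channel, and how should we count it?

I'd buy rabbit anti-SOX9. It labels astrocyte nuclei, which are easy to count automatically. Cuprizone raises GFAP, confounding cell number with reactivity, and S100B labels some oligodendrocyte lineage cells while missing many astrocytes in the lateral callosum.

Pilot it on control and five-week sections at around 1:500 overnight, adding citrate retrieval (80°C, 30 minutes) if it is weak. Use donkey secondaries and serum, because your SOX10 is goat.

For counting, I'd use QuPath:

- Image matched levels at 20x with fixed settings and 2 µm steps. Analyze planes at a consistent depth, since full projections merge nuclei in the crowded, demyelinated callosum.
- Outline midline callosum, lateral callosum and cortex separately, avoiding the ventricular lining and subventricular zone, which also express SOX9.
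- Detect nuclei on DAPI, switching to the StarDist extension if the built-in detection merges them.
- Classify astrocytes as SOX9-positive and negative for SOX10 and Iba1, which excludes oligodendrocyte precursors with weak SOX9.
- Check against blinded manual counts on about 20 images spanning all time points, then turn the workflow into a batch script.

Report one density per region per mouse, alongside callosal thickness, because swelling dilutes counts. Allow two weeks for the pilot, two for validation and four for running and checking.

If SOX9 fails, count S100B-positive, SOX10-negative cells in the cortex and midline. Laterally, S100B can miss roughly a third of astrocytes, so count GFAP-positive cell bodies there, by hand if necessary, and report them as such. Otherwise, your GFAP is best used on adjacent sections to measure reactivity as area fraction.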